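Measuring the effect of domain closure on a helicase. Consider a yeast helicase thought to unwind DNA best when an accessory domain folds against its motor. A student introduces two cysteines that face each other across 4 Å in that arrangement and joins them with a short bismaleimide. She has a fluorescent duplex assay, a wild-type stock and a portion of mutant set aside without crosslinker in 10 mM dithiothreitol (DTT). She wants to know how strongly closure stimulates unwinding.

A direct comparison of the two mutant samples could greatly understate the stimulation. Cysteines so near each other can oxidize to a disulfide that traps the same conformation as the crosslinker, and 10 mM DTT may not keep it open. When a fraction f of the control is locked, the apparent activation is at most 1/f, provided activities add linearly and the two locks are equally effective. With half the control locked, even an enormous effect looks no larger than twofold.

First, design the assay on the expectation that untreated mutant will act like locked enzyme. Try 10–500 nM protein and take readings within the first minute. At 40 base pairs per second, a kilobase takes only 25 seconds after loading. Long, blunt substrates may require single-stranded DNA binding protein.

Second, make a dependable crosslinked reference. Maleimides react with free thiols, so reduce the mutant thoroughly, remove the reductant and crosslink at once.

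Third, and most important, assay untreated mutant, crosslinked mutant and wild type in fresh DTT at 0, 10, 25, 50, 100 and 150 mM. The chemical link is resistant to DTT. A fall in the untreated mutant alone therefore suggests a disulfide, whereas a fall in all three suggests general inhibition.

Fourth, find the lowest concentration and shortest incubation that bring the untreated-to-crosslinked ratio to a low plateau. An untested starting point is 100 mM DTT at pH 8 for 30–60 minutes at room temperature.

Fifth, maintain the chosen concentration in both reactions, since dilution or desalting can allow reoxidation. If the assay cannot tolerate it, substitute a single-cysteine variant in the same background. Alternatively, cap the reduced cysteines, using that variant to check that capping is harmless.

Finally, verify the redox state under assay conditions. Quench with acid, alkylate under denaturing conditions, and use mass spectrometry or a nonreducing gel with oxidized and reduced standards.

Unlocking may require more than about 50 mM DTT, but the evidence is narrow and largely indirect. Measure the requirement for your own protein at your own assay temperature.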